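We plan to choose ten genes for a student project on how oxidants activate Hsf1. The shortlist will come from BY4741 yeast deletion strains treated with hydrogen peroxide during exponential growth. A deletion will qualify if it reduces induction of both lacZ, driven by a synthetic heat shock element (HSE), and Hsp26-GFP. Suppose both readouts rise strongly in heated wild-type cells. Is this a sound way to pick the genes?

This rule could empty the shortlist. In this strain, peroxide can induce HSE-lacZ while Hsp26-GFP barely moves, leaving no GFP induction for a deletion to reduce.

1. Test both reporters against peroxide first, because a heat response does not qualify them and results differ between labs. Use three wild-type cultures with a matched mock, heat, and two peroxide doses, sampled early and late.
2. Work at A600 0.2–0.8, since heat and peroxide responses can disappear in stationary phase. One workable treatment is 3 mM peroxide for 30 minutes, followed by another 20 minutes at 30°C.
3. Give each deletion a second stress to show that its reporter works. Heat will not always serve: HSE-lacZ needs SIR2 for heat but not for peroxide.
4. Treat a lone response as a candidate, since it may not depend on Hsf1. Start by measuring target mRNA and mutating the responding promoter's HSEs. If the mutation changes nothing, do not credit Hsf1.
5. Require agreement only if both reporters detect peroxide at the same dose, time and growth phase. Otherwise, build the shortlist from the one that responds.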